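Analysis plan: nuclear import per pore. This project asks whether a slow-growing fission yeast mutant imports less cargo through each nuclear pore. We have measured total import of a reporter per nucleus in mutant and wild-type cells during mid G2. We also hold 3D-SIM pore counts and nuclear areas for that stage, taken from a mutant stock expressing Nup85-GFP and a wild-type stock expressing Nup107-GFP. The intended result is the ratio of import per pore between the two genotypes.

The existing counts will not be used as denominators. Tagged nucleoporins yield reproducibly different counts, and membership of one subcomplex does not make these two interchangeable. Any marker offset would enter the result inversely, so a tag that reads low would make each pore seem more active.

We will build a Nup85-GFP wild type and image it beside the mutant in three independent experiments, using mid G2 cells and fixed detection settings.

Because neighboring pores merge more often at high density, each count will be divided by the fraction recovered from simulated nuclei with comparable density, blur and noise. This adjustment cannot reconcile different tags.

Within each experiment, we will calculate P, the mean corrected mutant count divided by the mean corrected control count. The endpoint is:

Relative import per pore = (mutant import / wild-type import) / P.

Its uncertainty will include variation between replicates in both terms. If spot density falls while background-subtracted fluorescence per area in unreconstructed images stays level, we will flag possible clustering, which would inflate the endpoint.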